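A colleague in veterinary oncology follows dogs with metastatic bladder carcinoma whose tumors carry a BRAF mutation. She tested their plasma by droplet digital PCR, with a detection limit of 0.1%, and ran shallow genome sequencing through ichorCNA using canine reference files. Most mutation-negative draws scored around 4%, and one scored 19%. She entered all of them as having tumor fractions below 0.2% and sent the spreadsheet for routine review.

Those entries need changing. Doubling the detection limit assumes that the assay worked and that the mutation represents all the DNA the cancer sheds. A negative at BRAF guarantees neither.

She should first establish what her pipeline returns when little tumor is present. That means running healthy dogs left out of the reference panel, plus affected dogs independently known to have low burden, since healthy animals alone may score misleadingly low. With human plasma, ichorCNA sometimes stalls near 5% and often falls to zero. Her controls must show what happens in dogs.

If the low-burden controls also score around 4%, the cluster should be reported as unquantifiable. The 19% draw would then be plausibly real, and she should compare its gains and losses with that dog's tumor, other draws and clinical course.

She can also test whether input was limiting. The chance of sampling no mutant copies is roughly exp(−300 × nanograms × expected allele fraction), borrowing the human conversion. At 5 ng and 0.095, it is negligible.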